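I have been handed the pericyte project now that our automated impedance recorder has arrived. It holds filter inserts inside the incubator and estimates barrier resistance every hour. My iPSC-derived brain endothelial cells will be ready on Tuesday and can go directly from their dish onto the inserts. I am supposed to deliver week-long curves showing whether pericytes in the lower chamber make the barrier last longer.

What would a sagging control curve mean? If I skip ROCK inhibitor because nothing was thawed, my monocultures could reach half their potential resistance and fade early. Pericytes would repair that, and hourly readings would only document the rescue more finely.

So I will seed with 10 µM Y-27632, exchange both chambers after 24 hours, and only then introduce pericytes. I cannot assume our line responds this way, so I will also record both conditions without inhibitor. Only an advantage over stable, treated monocultures will count as added durability.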